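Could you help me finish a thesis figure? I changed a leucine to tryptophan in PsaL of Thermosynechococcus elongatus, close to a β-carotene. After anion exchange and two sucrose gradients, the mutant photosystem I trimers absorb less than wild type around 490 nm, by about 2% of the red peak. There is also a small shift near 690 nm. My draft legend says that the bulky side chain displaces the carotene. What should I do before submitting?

That legend could announce an empty binding site that is actually full. Your dip is about the size of one carotene per monomer, but one extra carotene clinging loosely to the wild type would produce it too. Two gradients do not rule that out, and HPLC would count either kind.

Before submitting, give both samples a third gentle gradient. Scan aliquots at an absorbance near 0.8 at 680 nm, dilute the rest twofold without sucrose, and spin in parallel through 10–30% sucrose containing 0.05% dodecyl maltoside at 240,000 × g for 12 hours. Recover the trimers and scan identically. Normalize the baseline-corrected traces to their 550–750 nm areas, assuming equal chlorophyll counts, and superimpose mutant minus wild type from both stages.

Drop the displacement claim if the dip goes away while the 690 nm shift remains intact. A partial decline calls for another spin, while an altered shift points to damage or free chlorophyll. Only a stable dip, larger than wild-type batch variation, supports an integral change. Confirm that by structure or by pigment analysis of the cleaner trimers.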